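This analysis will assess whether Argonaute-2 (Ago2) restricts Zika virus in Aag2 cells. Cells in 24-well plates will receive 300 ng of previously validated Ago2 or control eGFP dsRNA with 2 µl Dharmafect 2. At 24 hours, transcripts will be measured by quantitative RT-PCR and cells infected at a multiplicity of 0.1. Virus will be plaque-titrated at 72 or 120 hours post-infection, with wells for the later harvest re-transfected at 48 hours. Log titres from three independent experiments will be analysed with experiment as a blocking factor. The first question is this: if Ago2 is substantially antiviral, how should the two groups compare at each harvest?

I first follow the dsRNA to its target. Silencing Ago2 requires Ago2, so depletion is self-limiting, and reduced transcript at 24 hours doesn't guarantee that the protein has gone. That would erase the effect only if enough remained to provide nearly full restriction throughout infection. With validated dsRNA, several days for turnover and a second dose for the late harvest, partial but useful depletion is likelier. The eGFP dsRNA may occupy some silencing machinery, but both groups receive the same load.

Then I follow the virus. At a multiplicity of 0.1, most cells start uninfected, so weaker restriction can compound over successive rounds, when Ago2 protein has had longer to fall. Progeny accumulate in the medium, where some decay and some may be removed during re-transfection. Those losses should be proportionally similar in both groups, preserving the comparison within each harvest, although they complicate comparisons between harvests.

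Finally, the plaque assay counts the infectious virus remaining. Could both groups have reached the same ceiling by 120 hours? That would require the controls to catch up despite substantial restriction. Zika grows fairly slowly in Aag2 cells, so narrowing is plausible, but complete convergence isn't my expectation from this inoculum.

If Ago2 is substantially antiviral, I expect higher titres in the Ago2 dsRNA group at both 72 and 120 hours, by a rough estimate of severalfold. The blocked analysis should show a positive log-titre difference at each harvest, although the later difference need not be larger.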